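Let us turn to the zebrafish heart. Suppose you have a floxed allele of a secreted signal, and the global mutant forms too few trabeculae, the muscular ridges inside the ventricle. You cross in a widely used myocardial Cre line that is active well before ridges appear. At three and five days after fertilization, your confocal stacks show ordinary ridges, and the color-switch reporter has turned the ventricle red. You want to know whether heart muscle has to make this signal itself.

A hasty report would say that it does not, and credit the endocardium. That treats early Cre expression as complete deletion. Efficiency depends on the pairing of driver and allele, and remaining cells can secrete enough signal to cover for their neighbors. A later driver may therefore uncover a phenotype that the standard one misses entirely.

Your first and most important step is to measure loss in myocardium while ridges form. Use sorted cells or an in situ probe within the floxed exon. That red color tells you only about the reporter locus. If a fraction p of alleles is deleted, the null fraction of diploid cells is between max(0, 2p − 1) and p. At 70% deletion, 30 to 60% of cells still have a working copy.

Second, repeat with an independent myocardial driver, even a later one, and include Cre-only fish. If deletion is partial, consider flox/null animals, which need only one recombination per cell.

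Third, let the global mutant tell you what to measure, which here is ridge number.

Fourth, score several stages, concentrate on ridges formed after each driver starts, and report the fraction of larvae affected.

Fifth, if the drivers disagree, compare their deletion efficiencies and expression domains. The second might also delete in a neighboring tissue.

Sixth, fit your words to the evidence. With one unvalidated driver, say that no ridge defect was detected in this genotype at three and five days, and that incomplete deletion leaves a myocardial requirement possible. Save "dispensable" for verified, timely, near-complete loss, preferably with two drivers agreeing, and only for the stages and traits examined. Even then, a paralog or neighboring tissue may compensate, which combined deletions can test.

Labs have had mixed results here, and your fish may behave differently, so make these measurements yourselves.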